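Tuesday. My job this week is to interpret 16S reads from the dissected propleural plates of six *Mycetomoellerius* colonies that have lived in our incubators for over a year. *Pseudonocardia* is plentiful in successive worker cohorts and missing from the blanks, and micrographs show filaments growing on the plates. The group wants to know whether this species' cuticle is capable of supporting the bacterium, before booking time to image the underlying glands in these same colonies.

What catches my eye is the year in incubators, paired with a question about what the cuticle can support. That is long enough for some attines to pick up *Pseudonocardia* that their wild counterparts lack. If I were scoring natural host range or dating the symbiosis, I would need workers preserved at collection, and I could not borrow reassurance from the way *Acromyrmex* keeps its native strains.

But the group is asking about capacity. A strain picked up in our building demonstrates that just as well as one brought from the forest, and the imaging will use these very colonies. Where it came from cannot change the answer. Location is settled too, since the reads come from dissected plates and the micrographs show growth there.

I will do the ordinary analysis: confirm the genus assignment, compare each sample with its blank, and summarize detection by colony and cohort. If that holds, I will report that this species can host cuticular *Pseudonocardia* under our rearing conditions, and they can book the microscope.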